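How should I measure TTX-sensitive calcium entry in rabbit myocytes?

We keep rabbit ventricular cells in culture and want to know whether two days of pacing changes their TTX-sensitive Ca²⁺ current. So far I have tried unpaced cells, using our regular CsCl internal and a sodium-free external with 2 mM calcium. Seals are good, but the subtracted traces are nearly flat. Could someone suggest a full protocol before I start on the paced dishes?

Replace the Cs⁺ in your pipette first. It permeates Na⁺ channels slightly, and in a sodium-free bath its efflux can match or exceed Ca²⁺ influx. TTX blocks both, so your subtraction reports their sum. A flat trace could be two currents cancelling, and K⁺ would cause the same trouble.

1. Prepare an internal of 150 mM N-methyl-D-glucamine (NMDG), which is impermeant, with 4 mM Mg-ATP and 5 mM EGTA. Bring it to pH 7.3 with HCl, expecting to need nearly equimolar acid. Fix any overshoot with Tris base. Keep Cs⁺, K⁺ and Na⁺ out of every ingredient, including the EGTA stock.

2. Make the external from 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, at pH 7.4 with HCl. Measure both osmolalities and set the internal slightly lower.

3. Let the cell dialyse, hold at −100 mV, and step from −90 to −25 mV in 5 mV increments. Stopping there limits overlap with L-type current.

4. Run the series again in at least 10 µM TTX. Subtract these sweeps from the controls and divide by cell capacitance.

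5. Examine cells individually, because opposite currents cancel in an average. If the difference is outward or reverses at a negative voltage, suspect leftover permeant cations or drift. Wait longer and verify that the recording is stable.

6. Confirm the current's identity. Holding at −50 mV should abolish it, whereas 100 µM Ni²⁺ and 1 µM verapamil should spare it.

7. Compare complete current–voltage curves from paced and unpaced cells in identical solutions.

Support for this approach is thin and comes from mouse cells at room temperature, so I can't promise that your rabbit cells have a hidden current. You can find out by alternating Cs⁺ and NMDG pipettes within one isolation. Don't call the current absent from the Cs⁺ traces alone.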